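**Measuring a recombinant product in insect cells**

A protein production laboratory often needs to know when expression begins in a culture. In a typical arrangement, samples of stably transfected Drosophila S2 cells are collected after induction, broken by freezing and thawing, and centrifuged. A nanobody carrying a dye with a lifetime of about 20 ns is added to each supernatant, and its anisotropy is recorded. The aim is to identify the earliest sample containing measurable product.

A clear extract is not necessarily a suitable one. Centrifugation removes debris but leaves soluble DNA and RNA, which may hinder probe rotation through viscosity or association with the dye. Anisotropy then rises without any product, and matching total protein does not reliably correct it. Nucleic acids should therefore be digested before the baseline is attributed to scatter or a detection threshold is chosen.

Lyse the cells in PBS supplemented with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free inhibitors, since the nuclease requires magnesium. Add a Benzonase-type enzyme, allow 90 minutes at 37 °C, and clarify at 20,000 × g for 20 minutes in the cold. These conditions come from mammalian lysate and need checking for insect cells. Follow an irrelevant, identically labeled nanobody in extracts incubated with and without enzyme, increasing digestion until the background is steady. Verify product integrity and solubility by immunoblot, and lower the temperature if it suffers.

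Finally, prepare standards and blanks in digested untransfected extract. The detection limit is 3.3 times the blank standard deviation divided by the calibration slope.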